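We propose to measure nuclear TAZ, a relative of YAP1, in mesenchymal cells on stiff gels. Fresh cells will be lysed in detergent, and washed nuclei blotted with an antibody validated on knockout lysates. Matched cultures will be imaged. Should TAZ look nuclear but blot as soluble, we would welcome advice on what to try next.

Most reviewers would question the band's identity, but the knockout validation answers that. My concern is that the protein must stay in place while its surroundings are rinsed away. Weak contacts often fail under such handling, as when a small RNA slips off ribosomes during gradient separation and appears unbound. Leaking TAZ would similarly make you underestimate the response to stiffness.

Ordinary fractionation is a reasonable start, since it generally works for YAP1. However, some labs see YAP1 wash out, and TAZ may do so too. To test this, treat rinsed, intact cells with the cleavable crosslinker DSP, 1 mM for 30 minutes. Quench with Tris, extract with 6 M guanidine, rinse the pellet five times, and only then reduce with DTT. If extraction explains the mismatch, the pellet should lose actin but keep more TAZ than a control without DSP.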